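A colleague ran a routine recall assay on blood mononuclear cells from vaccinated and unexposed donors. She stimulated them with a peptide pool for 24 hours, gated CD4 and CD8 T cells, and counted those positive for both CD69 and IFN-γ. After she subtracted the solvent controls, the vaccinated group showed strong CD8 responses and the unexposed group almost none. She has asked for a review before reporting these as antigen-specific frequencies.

Counting CD69+IFN-γ+ cells above background is customary, but after 24 hours it does not establish specificity. Genuine responders secrete IFN-γ that switches on neighbouring MAIT, γδ and NK cells, and these may end up as the majority of positive events. Her CD3 gate rejects only the NK cells. The others pass the CD69 requirement and stay quiet in solvent wells and unexposed donors, so they mimic memory. Her vaccinees probably do respond, but the frequencies are likely to be inflated, particularly for CD8.

I recommend repeating the assay with about eight hours of stimulation. If she must keep the longer incubation, she needs antibodies against TCRγδ, Vα7.2 and CD161. She should drop γδ cells and Vα7.2+CD161-high MAIT cells from the live CD3+ singlets, define CD4 and CD8 within what remains, and recalculate both peptide and solvent percentages using those denominators.

The evidence for this effect comes from SARS-CoV-2 spike, and its size with other antigens is unsettled. Comparing each donor with and without the exclusions will show how much it matters for her pool.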